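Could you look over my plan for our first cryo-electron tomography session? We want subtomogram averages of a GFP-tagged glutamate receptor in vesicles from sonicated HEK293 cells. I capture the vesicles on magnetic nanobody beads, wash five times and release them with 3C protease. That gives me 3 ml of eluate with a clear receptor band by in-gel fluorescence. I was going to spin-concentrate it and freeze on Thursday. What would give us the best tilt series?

Put a gel-filtration run between release and freezing. Your washes cannot remove protease added afterwards, or proteins and fragments that come off with the vesicles. These probably add background, which faint tilt images can ill afford, and your concentrator will keep everything above its cutoff.

1. Save an aliquot, then take the remainder down to 0.5 ml in a 100 kDa filter, keeping it cold.
2. Clear it for 2 minutes at 10,000g and run it on a Superose 6 Increase 10/300 in your release buffer.
3. Pool the void at roughly 8.5–9 ml. The vesicles emerge together, ahead of smaller material, and that alone can markedly improve contrast and spreading. Check later fractions if much fluorescence is missing.
4. Concentrate to around 30 µl and freeze straight away.

Support for this is slim and comes from single-particle work, although the same reasoning applies to tomography. Freeze your saved aliquot at equal vesicle concentration and compare areas of similar ice thickness. Keep the column in future preparations unless the untreated sample looks just as good.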